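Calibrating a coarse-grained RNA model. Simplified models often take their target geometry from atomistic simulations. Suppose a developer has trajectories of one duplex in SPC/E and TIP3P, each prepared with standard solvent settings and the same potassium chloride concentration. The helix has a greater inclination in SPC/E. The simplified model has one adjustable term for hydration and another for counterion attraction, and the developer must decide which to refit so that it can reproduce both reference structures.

Refitting hydration alone risks building in the wrong cause. The references also differ in ion parameters, and those paired with SPC/E typically put more K⁺ against the phosphates and major groove despite equal salt.

Before fitting, simulate each water with the other's ions, holding box size and ion numbers fixed. Count cations within roughly 3.5 Å of RNA. Average the inclination change caused by switching ions in each water. If binding changes with it, assign that amount to counterion attraction and only the remainder to hydration. Expect ions to dominate, although the evidence is limited.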